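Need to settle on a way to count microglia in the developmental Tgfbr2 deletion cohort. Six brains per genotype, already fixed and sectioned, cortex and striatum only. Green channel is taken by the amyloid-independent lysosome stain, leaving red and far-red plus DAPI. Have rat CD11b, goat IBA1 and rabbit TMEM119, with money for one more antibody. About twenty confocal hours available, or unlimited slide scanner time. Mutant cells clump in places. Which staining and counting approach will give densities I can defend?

Spend the money on a rabbit anti-PU.1 and count PU.1-positive nuclei within IBA1-positive cells. Nuclei remain separable in clumps where cell outlines merge. Leave TMEM119 out of the count, because it depends on TGF-beta signaling and would miss your mutant cells. I wouldn't count by CD11b either, since it can fall in some developmental mutants, though it may not in yours.

Put PU.1 in far-red and goat IBA1 in red, using cross-adsorbed donkey secondaries, provided the lysosome stain doesn't use either host. Pilot both genotypes, starting with PU.1 around 1:200 and IBA1 at 1:500 for two nights at 4°C in 0.3% Triton. If PU.1 is weak, try citrate retrieval at pH 6 and 80°C for 20 to 30 minutes, checking that the green stain survives. Confirm that nearly all parenchymal PU.1-positive nuclei lie in IBA1-positive cells. If IBA1 misses mutant cells, count by PU.1 alone in both genotypes.

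I'd take the definitive counts on the confocal. Use four evenly spaced, anatomically matched sections per brain, with three systematically random fields per region in each. That makes 288 stacks, or about 15 hours at three minutes each, so time a few first. A 20x objective with 1 to 1.5 µm steps should do. Count blind in 3D with exclusion edges, and take fields as they fall, clumps included. Report cells per cubic millimeter, accounting for section shrinkage, with the mouse as the unit.

Scan the same sections whole to measure regional area and clump frequency, since smaller structures can raise density without any extra cells. If clumps are so patchy that random fields rarely catch them, count whole regions from the scans in QuPath instead, and use the confocal to measure the error in both genotypes. That check matters because widefield imaging will preferentially undercount clumped mutant cells.

Should PU.1 fail, count DAPI nuclei enclosed by IBA1 in confocal stacks, which is slower but defensible. Describe the result as IBA1-positive (or PU.1-positive) parenchymal myeloid cells, excluding meningeal and obviously perivascular ones, because these markers cannot distinguish mutant microglia from infiltrating macrophages.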